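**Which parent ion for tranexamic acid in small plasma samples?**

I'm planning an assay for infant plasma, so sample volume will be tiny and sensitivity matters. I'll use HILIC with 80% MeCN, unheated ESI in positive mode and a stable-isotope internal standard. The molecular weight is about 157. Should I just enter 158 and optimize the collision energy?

**Best answer:** Under those conditions, tranexamic acid shows up mainly at m/z 199, as [M+ACN+H]⁺. Expect 158 to be about a tenth as strong at 0.1 mL/min, and a still smaller fraction at faster flow. Collision energy cannot recover ions you never selected.

Send a standard through your column in full scan at working settings and look for the co-eluting pair. If 199 is large, compare both precursors in one batch of low-level plasma spikes. The adduct works for quantification when ratioed to your labeled standard's adduct. Pick by signal-to-noise, accuracy and precision.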